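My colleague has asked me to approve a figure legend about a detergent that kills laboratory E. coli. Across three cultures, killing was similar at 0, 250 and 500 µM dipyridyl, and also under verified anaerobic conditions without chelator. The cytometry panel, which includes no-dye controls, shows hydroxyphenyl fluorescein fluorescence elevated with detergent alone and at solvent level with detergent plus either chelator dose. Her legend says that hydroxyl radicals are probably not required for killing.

I would hesitate over a failed rescue if we did not know what the chelator had done inside treated cells. With a membrane-active compound, dipyridyl can sometimes add to the radical signal, DNA damage and death while doing no harm separately. Results differ among compounds, which is why I look at the co-treated samples each time.

Here those samples are already in the figure, and their fluorescence is at solvent level. Dipyridyl lowered the signal in the very cells whose survival we are comparing. Killing did not rise with chelator dose either. The concern does not apply, and I can read the experiment in the ordinary way: the radical signal went away and the bacteria still died. The anaerobic counts agree, and they do not depend on the specificity of the dye.

Her wording fits that evidence. Saying that radicals are probably not required makes no claim that they never form or never damage anything in air. I will approve the legend as written, with no further experiments.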